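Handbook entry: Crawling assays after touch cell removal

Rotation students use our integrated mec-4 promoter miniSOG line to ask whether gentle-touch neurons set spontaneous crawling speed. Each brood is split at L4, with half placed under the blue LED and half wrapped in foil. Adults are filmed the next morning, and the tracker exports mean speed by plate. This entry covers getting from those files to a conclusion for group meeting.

1. Film foil-wrapped carriers alongside background-matched noncarriers. Unlit miniSOG can itself impair crawling, so treated and untreated siblings may be equally defective.
2. Use hermaphrodites on food, shielded from disturbance, because males and foodless plates mask the slowing. Allow 30 minutes of settling, then record for 15.
3. Subtract noncarrier speed from dark carrier speed, with a confidence interval reflecting plate and day. A deficit means that matching siblings cannot rule out a role for these neurons.
4. Repeat this for every line, since experience elsewhere is mixed.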